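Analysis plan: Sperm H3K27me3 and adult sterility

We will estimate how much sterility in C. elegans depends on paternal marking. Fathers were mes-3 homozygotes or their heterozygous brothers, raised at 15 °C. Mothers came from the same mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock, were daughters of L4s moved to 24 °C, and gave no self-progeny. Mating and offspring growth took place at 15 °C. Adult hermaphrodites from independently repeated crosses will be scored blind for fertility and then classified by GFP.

False negatives are a concern when mothers lack the reportedly necessary pairing of mes-3/+ with fem-2(ts), or when temperatures depart from those known to work. Our mothers have that genotype and the temperatures match, so the ordinary comparison is appropriate and no additional cross is needed.

For each repeat and offspring genotype, we will divide sterile adults by adults scored and subtract the marked-sperm fraction from the unmarked-sperm fraction. We will report the mean difference with a confidence interval across repeats, and read it directly as the effect of sperm marking under these conditions.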